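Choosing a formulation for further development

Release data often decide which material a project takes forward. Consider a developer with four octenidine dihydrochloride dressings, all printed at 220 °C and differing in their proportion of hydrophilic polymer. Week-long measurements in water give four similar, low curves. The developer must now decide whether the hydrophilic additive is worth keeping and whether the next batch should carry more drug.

Both decisions require curves that reflect the dressing's behaviour. Printing at this temperature can leave octenidine poorly soluble in water, so the liquid may impose the same low ceiling on every candidate. Differences of severalfold can disappear, and adding drug would not lift that ceiling.

The ranking should therefore be repeated under sink conditions established for the processed drug. A portion of powder is given the full thermal history of the dressing, and its solubility is determined at 37 °C in 2 wt% Tween 20. Each candidate is then shaken in that medium, with volume ≥ 3 × drug load / heated-drug solubility. Residual drug is extracted afterwards. An additive that raises release under these conditions makes more of the load available. A candidate that still holds its drug is limited by its polymer.

Dose selection also requires release measurements in simulated wound fluid and an antimicrobial assay. Surfactant probably overstates delivery, while heated drug can remain effective even at low release. These recommendations rest on sparse evidence, so solubility should be compared before and after heating.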